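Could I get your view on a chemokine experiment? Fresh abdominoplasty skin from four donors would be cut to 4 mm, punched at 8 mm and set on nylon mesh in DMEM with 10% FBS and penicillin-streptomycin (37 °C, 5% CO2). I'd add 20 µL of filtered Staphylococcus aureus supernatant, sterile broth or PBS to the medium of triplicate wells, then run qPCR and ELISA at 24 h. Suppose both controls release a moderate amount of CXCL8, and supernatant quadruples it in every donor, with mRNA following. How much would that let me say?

Let's imagine that our conclusion proved wrong despite tidy controls, and ask where that could have happened. One candidate is that the skin deteriorated. Four millimetres is thick for oxygen diffusion, so the centre may become hypoxic, and cutting itself induces CXCL8, which probably explains the moderate background. But skin generally retains its structure over one day in culture, and all our groups share the same injury. To explain a fourfold difference, deterioration would have to be much worse with supernatant, which would itself be a treatment effect. Simple leakage from dying cells also fits poorly with rising mRNA. Histology would show whether toxin damage accompanies the response, but general tissue decay is an unlikely explanation.

The other candidate is that we credit the wrong cells or route. We are adding supernatant to the medium, so it reaches the dermis and cut edges without crossing the stratum corneum. Fibroblasts, endothelial cells and resident leukocytes can all make CXCL8, and neither whole-punch RNA nor the ELISA separates them from keratinocytes. Their contribution could well be large. That would undermine a claim about surface colonisation or the epidermis, but it leaves a claim about skin tissue intact.

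So we can say that soluble material from this S. aureus culture induces CXCL8 expression and raises its release about fourfold in human skin explants at 24 hours, consistently across four donors and beyond the effects of broth and excision. The experiment supports that as planned. Identifying the responding cells would take in situ hybridisation or separated tissue layers, while identifying the bacterial factor would take mutants or fractionation. A claim about crossing intact skin would need topical application with the cut edges sealed off.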